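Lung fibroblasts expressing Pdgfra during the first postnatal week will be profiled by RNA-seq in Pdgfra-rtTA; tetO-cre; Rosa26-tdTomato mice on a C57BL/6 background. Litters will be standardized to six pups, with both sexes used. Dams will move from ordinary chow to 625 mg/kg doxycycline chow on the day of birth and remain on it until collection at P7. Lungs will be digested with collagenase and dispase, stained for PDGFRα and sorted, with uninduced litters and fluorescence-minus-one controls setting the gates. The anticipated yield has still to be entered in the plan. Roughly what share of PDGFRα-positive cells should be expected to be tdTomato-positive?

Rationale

The expected share depends on driver coverage, detection, timing and drug exposure. Coverage should impose little loss, since the driver and the antibody report the same gene, although weakly expressing fibroblasts will make less rtTA. Dispase may trim surface PDGFRα, but that chiefly reduces the number of cells recovered and would, if anything, favor strong expressers. Uninduced litters will reveal any leak.

Timing costs somewhat more. A dam eats little around delivery and may hesitate over unfamiliar chow, while Cre expression, recombination and tdTomato accumulation need a further day or two. Several useful days nevertheless remain, and proliferation does not dilute a heritable label. With saturating doxycycline, most cells should be red by P7.

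Saturation is the doubtful step. Chow at 625 mg/kg is a dose suited to animals that eat it, whereas these pups receive only what passes into milk. A dam eating five to ten grams daily takes in roughly 100 to 200 mg per kilogram of body weight. Assuming a few micrograms per milliliter of milk, a pup drinking a third of its weight daily receives around 1 mg per kilogram. Slow neonatal clearance and small litters help, but are unlikely to close a gap of that size. Because recombination is permanent, even weak induction will accumulate labeled cells, so mosaic labeling is more plausible than outright failure. It would probably favor cells with the highest Pdgfra expression, notably alveolar myofibroblasts, and the sequenced population would carry that bias.

The planning figure is therefore about one third of PDGFRα-positive cells, with a plausible range of 10 to 60 percent and appreciable variation between litters. Confidence is moderate that labeling will fall well short of complete, and low in the exact number, since milk transfer and the sensitivity of this driver are both assumed. The double-positive fraction should be measured in the first induced litter before animal numbers and pooling are fixed.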